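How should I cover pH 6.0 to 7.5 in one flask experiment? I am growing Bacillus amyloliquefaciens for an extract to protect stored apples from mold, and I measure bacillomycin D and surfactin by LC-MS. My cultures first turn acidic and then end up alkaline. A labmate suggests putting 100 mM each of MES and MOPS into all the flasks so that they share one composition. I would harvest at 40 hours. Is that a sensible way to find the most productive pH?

The amount you measure at harvest is everything the cells made, less whatever disappeared, during exposure to both a shifting pH and your buffer. Buffers are not always inert. In B. subtilis, 100 mM MES can cost around four-fifths or more of the mycosubtilin and surfactin obtainable with MOPS. Your mixture would give a uniform composition, but it might suppress every culture. I would do the following.

1. Leave out MES. Dissolve MOPS free acid at 20.9 g/L (100 mM) in complete medium, bring portions to pH 6.0, 6.5, 7.0 and 7.5 at culture temperature, and pass them through sterile filters. Run triplicates, including a set without buffer.

2. Work out where control will be weak. Capacity equals 2.303 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(7.2 − pH)). Your four media get about 13, 32, 55 and 51 mM per pH unit. At 6.5, expect only slightly more drift than with MES. To maintain 6.0, use a reactor with automatic titration, which needs neither buffer.

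3. Take samples for pH, biomass and each lipopeptide at 12-hour intervals through at least 72 hours, and keep going if either product is increasing. Surfactin can stay low for two days and then climb. Mycosubtilin, which is related to your bacillomycin D, can decline in stationary phase, so one late sample is also risky.

4. Judge each combination of pH and time by titer, product per gram of dry cells per hour, and product ratio. Check what the pH actually did. If buffered cells grow normally but make less than unbuffered ones, question the buffer.

The evidence is slim for other species, blends are untested, and an impurity in MES could be responsible. If you still want MES, first compare it with MOPS at one starting pH. Should titers differ, cultures held at constant pH with and without MES will show whether it inhibits.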